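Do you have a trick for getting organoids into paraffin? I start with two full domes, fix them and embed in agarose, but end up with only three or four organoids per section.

The trick is to concentrate them in one plane, as yours are probably scattered through the agarose. Release them from the matrix with cold recovery solution for 30 to 60 minutes, then fix in 4% PFA for 30 minutes. Coat tubes and tips with 1% BSA to limit losses, and pool four to six domes if they're sparse.

Spin at about 100 g, remove nearly all the liquid and add just 20 to 30 µL of warm 2% low-melting agarose or HistoGel. Let them settle in a small, warm mould before chilling, then embed that face down.

A little eosin makes them visible in the block. Ask for minimal trimming and serial sections, since it's easy to cut straight past them.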